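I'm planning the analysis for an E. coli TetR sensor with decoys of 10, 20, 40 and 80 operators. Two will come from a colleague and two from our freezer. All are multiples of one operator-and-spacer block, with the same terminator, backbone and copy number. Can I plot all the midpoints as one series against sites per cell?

Pooling constructs by site count assumes that a site is worth the same in each. That fails when their surroundings differ: operators inside promoters trap less TetR than bare ones, possibly because transcription starts there. A mixed collection could therefore pass off a change of architecture as an effect of number.

Your arrays all repeat one block in one vector, so there is no such difference, whoever supplies them. Treat them as a single series. Multiply operators per plasmid by copy number, use the empty backbone as zero, and fit each titration. Then plot midpoint, leak and fold induction on that shared axis.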